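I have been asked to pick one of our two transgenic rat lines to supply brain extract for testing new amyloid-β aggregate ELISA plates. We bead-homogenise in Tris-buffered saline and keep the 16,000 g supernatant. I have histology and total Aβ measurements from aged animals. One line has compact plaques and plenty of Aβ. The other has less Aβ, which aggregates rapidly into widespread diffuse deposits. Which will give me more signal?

A 16,000 g supernatant retains large aggregates, probably including diffuse plaque fragments released by homogenisation, whereas dense cores mostly sediment. My diffuse line could therefore win despite having less total Aβ and perhaps fewer small oligomers. At 100,000 g the order could reverse, so I must consider plaque compactness and spin together.

This is unproven in rats. I will split each line's supernatant, spin half at 100,000 g and assay dilution series. The concentrations give the sedimentable share, 1 − C100/C16. I will choose whichever line gives more signal at our working 16,000 g.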